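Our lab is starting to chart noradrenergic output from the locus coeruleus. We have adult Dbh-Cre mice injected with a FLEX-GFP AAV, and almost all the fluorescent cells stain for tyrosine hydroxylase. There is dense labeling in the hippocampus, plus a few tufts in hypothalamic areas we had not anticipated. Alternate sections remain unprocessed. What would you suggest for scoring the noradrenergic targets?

Co-stain every candidate target for GFP and dopamine beta-hydroxylase, and score it only where the enzyme runs along the GFP axons through a confocal stack. Cre-dependent viruses can leak into neighboring cell types, and a handful of those neurons could supply your hypothalamic tufts while barely affecting the soma count.

For each mouse and area, express double-labeled length as a fraction of GFP axon length, keeping unmatched fibers separate as unverified. I am extrapolating from serotonin tracing, so let those fractions tell you how specific your preparation is.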